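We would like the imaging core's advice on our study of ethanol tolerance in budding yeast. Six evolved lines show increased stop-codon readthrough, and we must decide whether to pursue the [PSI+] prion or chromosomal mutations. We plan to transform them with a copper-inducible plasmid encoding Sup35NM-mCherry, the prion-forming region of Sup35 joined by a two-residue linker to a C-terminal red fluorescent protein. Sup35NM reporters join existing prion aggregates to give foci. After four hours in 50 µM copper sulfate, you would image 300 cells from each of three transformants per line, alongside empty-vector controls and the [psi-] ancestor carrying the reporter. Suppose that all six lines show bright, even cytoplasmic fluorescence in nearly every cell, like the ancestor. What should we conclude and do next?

Even fluorescence would mean that the mCherry is not in visible aggregates. Whether that means the cells lack [PSI+] depends on whether this reporter could have shown them.

The evolved lines might respond to copper differently from the ancestor, but bright cells rule out failed induction. Transformation might occasionally pick out a cell that has lost the prion, but hardly in all eighteen transformants. A weak prion variant could give subtle foci, although four hours of induction usually reveals some, and you would have 900 cells per line.

The harder question is whether the glowing molecule still carries Sup35NM. The M region is disordered, and disordered stretches beside a tightly folded fluorescent protein can be cut by yeast proteases, leaving the fluorescent part intact. Your two-residue junction might create a cleavage site, or hold the tag close enough to hinder incorporation. I cannot tell from the design that either happens, but free mCherry would give precisely this bright, even signal in a cell full of prion. Neither control would expose the problem, since the empty vector is dark and the ancestor is diffuse whether the reporter works or not. The success of other Sup35NM fusions does not establish that this one works, and six agreeing lines add little reassurance when they share one plasmid.

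We would therefore image the same plasmid in a known [PSI+] strain, ideally of your background, under identical induction. Foci there would make your negatives credible, whereas even fluorescence would mean that the reporter needs replacing.

Meanwhile, passage the six original lines with and without about 3 mM guanidine hydrochloride, which is known to cure [PSI+] by inhibiting Hsp104, then remeasure readthrough in several colonies off the drug. This tests your actual phenotype without relying on the fusion.

From the proposed images alone, you should conclude that prion status is unresolved. Pursue the prion in any line whose readthrough is lastingly cured. Where readthrough persists and the positive strain shows foci, I would move to chromosomal mutations with good confidence.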